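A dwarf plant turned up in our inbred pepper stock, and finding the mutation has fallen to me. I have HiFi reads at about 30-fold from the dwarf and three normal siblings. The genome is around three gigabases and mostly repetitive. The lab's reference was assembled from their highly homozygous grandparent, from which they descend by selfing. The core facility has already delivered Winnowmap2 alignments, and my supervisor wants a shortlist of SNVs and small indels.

Before using these alignments, I should ask how well the reference represents the plants. When a repetitive plant genome carries a lot of sequence that its reference lacks, reads from that sequence get assigned to lookalike repeats with high confidence, and masking fails to remove the false calls. For such material I would prefer minimap2 and check whether filtering simulated reads by their source rescues precision.

Here the reference is the plants' own homozygous grandparent, just two selfed generations back. There has been no cross to bring in foreign haplotypes, so the reads have proper destinations and mapping quality can be read in the ordinary way. Realigning or simulating would not help with this question.

I'll take the delivered files, call all four plants with HaplotypeCaller at ploidy two, and apply our standard filters. Assuming a recessive trait to begin with, I'll keep variants that are homozygous in the dwarf and heterozygous or absent in its siblings. After ranking them by predicted effect, I'll view the supporting reads and check the best candidates for cosegregation.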